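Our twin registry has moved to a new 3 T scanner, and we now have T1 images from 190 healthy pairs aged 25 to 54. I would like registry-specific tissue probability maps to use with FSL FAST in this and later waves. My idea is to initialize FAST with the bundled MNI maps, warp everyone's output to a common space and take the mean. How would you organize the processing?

Change the first pass so that it uses no priors. MNI priors can push FAST toward too much white matter and too little gray even when they only initialize it. Every twin would inherit a similar error, which would partly survive averaging, however clean the mean looked.

1. Divide the twins into bands of 25–34, 35–44 and 45–54 years.
2. Run FAST on each bias-corrected, extracted brain in native space, omitting `-a`, `-A` and `-P`. Save the partial volume maps and look for recurring mislabeling.
3. Within each band, equalize gray matter intensity, align rigidly to MNI and average. Repeat nonlinear registration and averaging, coarse to fine, until the root mean square change between templates plateaus.
4. Carry the partial volume maps through the final transforms and average each tissue.
5. Register the band's priors to each twin and rerun FAST with `-A` for the priors, `-a` for the transform and `-P`. Without `-P`, they only initialize the fit, and age matching may gain you nothing.

Evidence for this approach comes mostly from younger adults, so check held-out scans from your scanner against manual labels.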